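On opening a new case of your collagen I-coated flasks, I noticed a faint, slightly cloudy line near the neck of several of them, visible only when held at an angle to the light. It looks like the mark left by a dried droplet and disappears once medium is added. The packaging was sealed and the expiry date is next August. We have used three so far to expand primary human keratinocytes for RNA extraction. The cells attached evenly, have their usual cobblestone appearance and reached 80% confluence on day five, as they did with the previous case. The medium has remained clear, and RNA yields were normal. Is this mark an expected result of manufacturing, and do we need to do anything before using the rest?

A faint line like this is most likely a harmless drying mark from coating, left where the collagen solution met the plastic. Such residue typically disappears on wetting, as yours does.

You can use the remaining flasks as usual, with no rinsing or recoating. The packaging was sealed and in date, and your even attachment, normal growth and usual RNA yields are good evidence that the coating is working. Continue to store them as labelled, with opened sleeves resealed.

If a flask ever has damaged packaging, turns the medium cloudy or gives patchy attachment, set it aside and send us the lot number and a photograph. Nothing you describe suggests any of those problems.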